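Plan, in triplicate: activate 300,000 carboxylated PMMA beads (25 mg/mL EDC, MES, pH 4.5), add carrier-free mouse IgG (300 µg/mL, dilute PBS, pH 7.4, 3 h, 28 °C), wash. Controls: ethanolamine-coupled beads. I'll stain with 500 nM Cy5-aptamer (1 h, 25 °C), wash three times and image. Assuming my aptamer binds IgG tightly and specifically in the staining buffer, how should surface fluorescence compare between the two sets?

EDC converts the carboxyl groups on the beads into reactive O-acylisourea esters, which form readily in mildly acidic MES. At pH 7.4, amines on the IgG attack these esters and form stable amide bonds. Because the antibody is carrier-free and PBS contains no amines, there is no competing protein or amine buffer. IgG attaches through various lysines and ends up in mixed orientations, so some copies of the aptamer's binding site will be hidden and many will be exposed. The control beads carry small hydroxyethyl groups, which give the aptamer no specific target.

Without NHS, the activated ester hydrolyses quickly, so could too little IgG attach? That would require losing nearly all the active sites before the protein arrives. If the IgG is added promptly, only a small fraction needs to survive, since each antibody covers many carboxyl groups and needs just one bond. Protein is also plentiful. Taking 10 µm beads as an example, 300,000 have roughly 1 cm² of surface and hold a few tenths of a microgram as a monolayer, whereas even 100 µL of the solution supplies 30 µg. Hydrolysis may lower the loading, but it should leave plenty to image.

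For a tight binder, 500 nM is well above the dissociation constant, so an hour should fill most accessible sites, and much of the bound aptamer should remain through three brief washes. Remaining carboxylates on the control beads are negatively charged and tend to repel nucleic acid, which helps keep background low.

The IgG beads should therefore be clearly brighter in all three replicates, with Cy5 signal over the surface that appears as a ring in an equatorial confocal section. The ethanolamine beads should stay near background. I'll image both sets at identical settings and compare background-subtracted intensity per bead, averaged within each replicate.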